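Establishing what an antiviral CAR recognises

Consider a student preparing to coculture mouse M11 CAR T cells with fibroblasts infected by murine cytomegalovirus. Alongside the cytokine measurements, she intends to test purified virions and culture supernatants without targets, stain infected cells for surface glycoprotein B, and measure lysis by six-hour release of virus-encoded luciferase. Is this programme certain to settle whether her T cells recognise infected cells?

The programme is sound, but its positive results say more than its negative ones. Purified virions activate M11 cells in vitro, so coculture cytokines alone cannot establish cell recognition. Surface staining together with specific lysis supplies that support, and M11 can recognise both cells and particles.

An inactive supernatant, however, leaves open stimulation by virions concentrated near infected cells, and luciferase release can miss a working CAR. She should proceed, attribute the cytokines to infected cells, free virus or both, and claim recognition when staining and lysis are both positive.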